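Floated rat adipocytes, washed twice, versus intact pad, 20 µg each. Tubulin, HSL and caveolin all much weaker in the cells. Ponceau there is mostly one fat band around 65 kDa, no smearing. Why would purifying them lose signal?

That 65 kDa band is almost certainly BSA from your isolation buffer. Adipocytes contain very little protein, and a typical 1 to 4% BSA buffer holds 10 to 40 mg/mL, so the liquid trapped between floated cells can account for most of your 20 µg. You are underloading cell protein, which is why all three targets fell together. The lack of smearing argues against degradation.

Extra washes do not reliably clear BSA, so for the next prep, change the digestion too:

- Omit BSA throughout if the cells go straight to lysis. Yield may well hold, but check on a split pad.
- Finish with three or four gentle washes in warm, BSA-free buffer, using about ten cell volumes each time. Work promptly, as the cells may be more fragile without albumin.
- Draw off the liquid beneath the cells with a gel-loading tip after each float, and move them to a fresh tube for the last wash.
- Lyse in a small volume, spin cold and collect the extract from below the fat, since lipid can also inflate the protein assay.

Ponceau should then show many bands, with HSL and caveolin at least as strong as in the pad. If albumin is gone but those two remain weak, extract with 1 to 2% SDS before removing the fat.

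For existing lysates, load more and normalize to Ponceau excluding the albumin band, treating the comparison as approximate. Antibodies can bind that band nonspecifically, so don't mistake it for tubulin just below.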